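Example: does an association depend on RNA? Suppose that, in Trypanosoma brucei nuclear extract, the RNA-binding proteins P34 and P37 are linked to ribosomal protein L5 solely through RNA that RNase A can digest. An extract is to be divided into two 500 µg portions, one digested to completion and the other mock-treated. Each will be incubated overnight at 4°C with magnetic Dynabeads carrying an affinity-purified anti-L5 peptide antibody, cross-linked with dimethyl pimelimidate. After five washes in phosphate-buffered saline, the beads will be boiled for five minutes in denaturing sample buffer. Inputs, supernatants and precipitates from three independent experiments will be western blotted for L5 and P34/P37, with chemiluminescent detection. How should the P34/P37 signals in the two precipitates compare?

The anti-L5 beads should capture L5 from both portions, since recognition of a peptide epitope does not ordinarily require RNA. In the mock-treated portion, intact RNA carries P34/P37 down with it. Complete digestion removes that sole connection.

P34/P37 could nevertheless stick directly to the beads overnight, giving a signal that survives digestion. To obscure the comparison, this background would have to approach the amount recovered through L5. That is unlikely with low-binding magnetic beads, an affinity-purified antibody and five washes, and nothing given suggests unusual stickiness. A faint residual band is plausible, and control IgG beads would identify its source, but it should not erase the difference.

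Digestion could also reduce L5 solubility or recovery, mimicking loss of the association. The L5 blots of inputs, supernatants and precipitates would expose this, so it is already covered.

P34/P37 should therefore be clearly present in the mock-treated precipitate and absent or greatly reduced in the RNase-treated precipitate, with comparable L5 in both. The released P34/P37 should remain in the supernatant, although the increase there may be slight if only a small fraction was linked to L5.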